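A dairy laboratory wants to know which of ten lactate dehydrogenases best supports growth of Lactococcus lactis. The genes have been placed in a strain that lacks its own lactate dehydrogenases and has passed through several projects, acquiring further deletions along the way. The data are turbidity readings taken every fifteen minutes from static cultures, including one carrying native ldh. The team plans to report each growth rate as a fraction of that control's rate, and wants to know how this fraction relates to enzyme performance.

Let an enzyme supply enough flux for growth at rate E, and let everything else in the host permit rate H. The slower of the two governs, so the observed rate is approximately min(E, H). The planned score is therefore

S = min(E_candidate, H)/min(E_native, H).

Whenever both enzymes exceed H, S = H/H = 1, however different they are. Defects accumulated during strain construction can lower H, drawing ever weaker enzymes into this tie. Since H cancels, S cannot reveal the damage.

An outside reference is needed. Grow the original wild type, the empty-vector host and the native ldh transformant under identical conditions, and fit µ from ln(OD) against time during exponential growth. Define R = µ(native ldh)/µ(wild type). When the host is limiting, R = H/µ(wild type), which exposes what S conceals.

Poor expression and plasmid burden also reduce R, so no exact threshold follows. However, low R together with scores crowded near one is reason to make just the required deletions afresh in a healthy parent. Confirm that R improves, then remeasure all ten genes. Resolve persistent ties by assaying extracts.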